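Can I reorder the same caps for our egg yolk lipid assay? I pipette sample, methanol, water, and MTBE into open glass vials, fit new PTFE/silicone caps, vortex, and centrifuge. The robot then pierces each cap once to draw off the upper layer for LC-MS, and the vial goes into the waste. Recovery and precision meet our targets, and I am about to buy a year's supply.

Yes, reorder them. These caps become a major source of polysiloxanes when repeated piercing fractures the PTFE and later vortexing washes MTBE over the exposed silicone. That situation calls for plain PTFE discs and a conical side-port needle. In your assay, all the vortexing happens while the PTFE face is intact, and the only puncture comes just before the vial is discarded. Solvent therefore never washes the backing. Keep your caps and needle, and continue including a routine extraction blank in each batch.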